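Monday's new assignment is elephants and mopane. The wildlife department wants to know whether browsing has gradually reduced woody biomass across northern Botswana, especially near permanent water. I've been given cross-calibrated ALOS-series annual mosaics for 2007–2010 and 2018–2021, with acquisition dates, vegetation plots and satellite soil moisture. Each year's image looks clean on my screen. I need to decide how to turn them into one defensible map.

Looking clean proves little, since path stripes often emerge only after subtraction. One damp early overpass could have me blaming elephants for drying soil. My instinct is to regress on moisture, but the provider has already adjusted these images, which is probably one reason that correction can disappoint.

Better to ask which acquisitions disagree with their surroundings. I'll derive yearly percentage change in linear power, per hectare, for all sixteen early–late combinations. Grouping pixels by the days separating their acquisitions gives me path segments. For each, I want both outer quartiles and the share of wooded pixels above the pooled median change.

Anything outside the 10th–90th percentiles within a 240 by 90 km window, long side across track, gets flagged. I'll move that window in one-third steps and discard an area's pairing on a majority vote. A year keeping four pairings then gets weight four in its composite, and one keeping none gets zero. Dates get those weights too, before I calculate biomass change per year.

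These thresholds are borrowed, so I'll vary them and make sure known damage around waterholes survives.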